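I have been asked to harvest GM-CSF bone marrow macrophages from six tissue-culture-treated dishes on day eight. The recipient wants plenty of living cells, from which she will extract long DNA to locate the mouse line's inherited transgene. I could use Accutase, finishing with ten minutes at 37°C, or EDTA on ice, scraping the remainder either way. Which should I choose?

The first option bathes the cells in enzymes, and a treatment meant to break one attachment can take other accessible things with it. I remember that unfolding proteins in urea to help them enter mitochondria can instead reduce entry for some, probably by removing helper proteins. Here the known casualty is CD11b, whose staining falls after warm Accutase, probably through cleavage. If she wanted its intensity, I would stop at ten minutes on the bench and scrape.

But that loss misleads only when the answer depends on the cell surface. These cells may well lose CD11b, and the transgene will still sit at the same place in their genome. Viability does matter to her, and enzyme-free harvesting leaves only about 70% alive. I will use Accutase for five minutes at room temperature and ten at 37°C, scrape what remains, wash, and hand over the cells.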